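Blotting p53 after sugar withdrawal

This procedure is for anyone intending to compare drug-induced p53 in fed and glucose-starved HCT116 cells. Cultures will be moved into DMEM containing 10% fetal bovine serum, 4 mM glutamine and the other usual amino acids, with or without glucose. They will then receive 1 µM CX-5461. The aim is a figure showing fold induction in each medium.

1. Keep CX-5461 at 1 µM. This dose stops lowering pre-rRNA and inducing p53 when HCT116 cells are deprived of glutamine. Here glutamine and serum stay in both media, and 1 µM still activates p53 when glucose alone is withdrawn.
2. Seed equal numbers of cells, and rinse them before changing the medium, so that leftover glucose is not carried into the starved wells.
3. After the planned starvation period, add drug or an equal volume of vehicle for 8 hours. Each medium needs a vehicle well because starvation may shift resting p53.
4. Lyse the cells on ice with protease inhibitors to limit degradation.
5. Run equal amounts of protein on one gel and probe for p53 and a loading control. Use unsaturated exposures, so that intensity tracks abundance.
6. Correct each p53 band for loading, then divide the treated value by the vehicle value from that medium. Plot these ratios as the fold induction with and without glucose.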